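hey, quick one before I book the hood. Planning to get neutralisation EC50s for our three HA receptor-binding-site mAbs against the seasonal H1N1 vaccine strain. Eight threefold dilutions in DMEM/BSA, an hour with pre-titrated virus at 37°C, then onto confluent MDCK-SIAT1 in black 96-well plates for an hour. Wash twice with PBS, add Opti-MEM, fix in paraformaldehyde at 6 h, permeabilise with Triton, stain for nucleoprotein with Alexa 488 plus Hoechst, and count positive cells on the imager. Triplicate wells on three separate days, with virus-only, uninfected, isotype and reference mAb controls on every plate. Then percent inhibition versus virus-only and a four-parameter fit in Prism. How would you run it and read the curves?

Each green cell should represent virus that escaped antibody, so let's see whether anything else could add or remove one. During preincubation, some virus will decay or stick to plastic, but the virus-only wells get the same hour, and BSA limits adsorption. On the monolayer, antibodies against the receptor-binding site act mainly by blocking attachment, and SIAT1 cells supply the α2,6-linked receptors a seasonal strain generally uses.

Washing then removes free antibody. Could that let virus escape? Blocked virions leave in the same washes, so little should remain to recover. We would miss effects on virus release, but those are outside this entry measurement. The lack of trypsin is also fine, because an infectious stock already has cleaved HA. Progeny will be largely uncleaved, and fixation at six hours leaves little time for spread anyway.

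By then, newly made nucleoprotein should give a clear, largely nuclear signal that Triton makes accessible and that far exceeds anything from incoming particles. Leftover HA antibody could attract a secondary antibody, but little should survive washing, and it would not resemble bright nuclear staining. Multiple virions entering one cell could compress inhibition, although your pre-titration should put us in the proportional range. Hoechst counts will reveal lost monolayer, while the isotype and reference antibodies cover nonspecific inhibition and drift.

I see no material risk that needs a change, and I am fairly confident you can go ahead as planned. Set the positive threshold from uninfected wells, normalise to each plate's virus-only wells, and fit against log antibody concentration in the virus mixture. Summarise the three daily EC50s as a geometric mean, reading them as potency against entry. If a curve never reaches half inhibition, report a bound, and if it levels off below complete inhibition, report that plateau alongside its midpoint.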